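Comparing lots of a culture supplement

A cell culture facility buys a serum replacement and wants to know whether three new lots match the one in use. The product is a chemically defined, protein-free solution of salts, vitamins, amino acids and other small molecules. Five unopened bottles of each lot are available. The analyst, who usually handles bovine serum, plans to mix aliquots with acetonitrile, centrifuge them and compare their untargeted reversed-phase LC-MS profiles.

Add the acetonitrile directly, as planned. Mix 50 µL of supplement with 200 µL of cold solvent containing internal standards, vortex for 30 seconds and chill for 30 minutes. Spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant. Prepare blanks and a pool of all lots in the same way.

Real serum would call for more thought. There, bringing the sample to 1% formic acid before precipitation can strengthen signals and improve repeatability. The likely, though unproven, explanation is that acid releases hydrophobic metabolites from carrier proteins before those proteins are spun out. Despite its name, this replacement contains no protein, so nothing can be lost by that route. Pretreatment would add handling and could harm acid-labile ingredients.

Inject the extracts in random order in both polarities, with pooled controls at regular intervals. Discard background features and those whose coefficient of variation in the pool exceeds 30%. Then compare each new lot with the current one, judging differences against the variation between bottles.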